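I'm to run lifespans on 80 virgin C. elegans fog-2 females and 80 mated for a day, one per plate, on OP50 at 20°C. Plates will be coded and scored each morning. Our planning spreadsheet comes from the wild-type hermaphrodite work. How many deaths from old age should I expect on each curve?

The spreadsheet would say about 74, but it was tuned on different animals, and a rule like that silently assumes that their rates still apply. Membrane simulators run into this when a box big enough for a coarse model proves too small for an atomic one. My females lack sperm of their own, so hermaphrodite retention may be much too optimistic.

I'd have guessed that virgins mostly crawl off and dry out, but that can be as rare as 1%. It is vulval rupture that can take over half. Mating nearly abolishes it, only for internal hatching to claim about half instead. I'll expect 32–36 deaths per curve, and ask for 120 animals per group to clear 45. Since labs disagree, I'll check with a full-lifespan pilot, noting when and why each worm is lost.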